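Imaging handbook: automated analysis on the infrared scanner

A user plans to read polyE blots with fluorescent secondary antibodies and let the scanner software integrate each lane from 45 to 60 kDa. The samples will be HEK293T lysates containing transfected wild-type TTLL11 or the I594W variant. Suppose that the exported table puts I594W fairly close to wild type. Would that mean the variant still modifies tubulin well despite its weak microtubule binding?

That reading would not establish activity on tubulin. In these lysates, polyE stains an unidentified band between α- and β-tubulin, which remains with I594W or R601E while tubulin glutamylation declines markedly. The software adds all three bands together, just as a wide box on film would.

1. Assemble empty vector, wild-type, E441G and I594W samples with comparable enzyme expression. These define background, full activity, catalytic failure and defective binding.
2. Cast a 10% resolving gel from a stock of 40% acrylamide and 0.54% w/v bis, in 375 mM Tris-HCl at pH 9 with 0.1% SDS (Sigma L5750). Top it with a 3.5% stack in 125 mM Tris-HCl at pH 6.8 with 0.1% SDS. The scanner needs physically separated bands to report separate peaks.
3. Apply 150 V for 80 minutes in 50 mM Tris-HCl, 384 mM glycine and 0.1% SDS, then transfer.
4. Detect polyE, and establish the α and β positions with an antibody against each. The second peak in the polyE trace is not necessarily β.
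5. Replace the automatic window with three narrow ones, so that the middle peak gets its own value.
6. Inspect I594W. The outer peaks should shrink, though perhaps not to baseline, and the central one should remain. If the trace still resembles wild type, recheck peak assignment and expression. If there are only two peaks, make sure that both shrink, since the third could be hidden under either.
7. Inspect the central position in the negative controls. An equally strong peak with empty vector and E441G is ordinary background. A peak that requires active TTLL11 will survive subtraction of those lanes. If tubulin antibodies recognise it, it may be a minor tubulin form, but it still gets its own window.
8. Export the table again, and judge the variant from α and β alone, normalised for loading and compared with wild type.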